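Can a growth inhibitor look like a stimulant? In hormone-deprived prostate cancer monolayers, anti-androgen drugs can raise the fluorescence of resazurin, a dye used to estimate cell number, although the cells have not multiplied. Each cell apparently converts more dye. Whenever cells manufacture the signal, a treatment can change the manufacturing.

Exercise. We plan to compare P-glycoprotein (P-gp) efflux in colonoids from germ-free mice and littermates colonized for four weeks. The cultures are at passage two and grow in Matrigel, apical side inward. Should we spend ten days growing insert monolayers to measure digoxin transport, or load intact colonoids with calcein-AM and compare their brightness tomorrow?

Solution. The faster option also relies on cells to make its signal, so extra conversion could pass for extra retention. Calcein-AM, like resazurin, needs converting, here by esterases, and colonization corresponds to the drug. Brighter colonized cultures would be misread as pumping less.

Colonization can strongly induce carboxylesterases along with P-gp, which probably explains why brightness can rise despite more pump. These colonoids also export into their own lumen, inside the image, so brightness cannot establish even the direction of a difference.

Choose digoxin, which needs no activation. Verify polarity and barrier integrity in both groups, then measure permeability each way, with and without the inhibitor tariquidar. Divide basolateral-to-apical permeability by the reverse, and compare how far inhibition brings this ratio toward one.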